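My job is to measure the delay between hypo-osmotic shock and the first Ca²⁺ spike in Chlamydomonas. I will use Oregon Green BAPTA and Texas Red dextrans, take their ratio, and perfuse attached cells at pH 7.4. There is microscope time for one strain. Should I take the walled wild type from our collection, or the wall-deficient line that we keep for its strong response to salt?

Swelling could dilute the indicator, but the reference dye is diluted equally, so the ratio deals with that. I am less comfortable about choosing a strain for one stimulus on the strength of its response to another. Different stresses can be detected by different routes, so an alteration that heightens one response may weaken the next.

Salt draws water out and dilution drives it in, and I shouldn't treat them as one thing called osmotic sensitivity. In this alga the ranking in fact reverses: wall-deficient cells can outperform walled ones with salt, yet stay silent on dilution. The evidence is limited, and a sensory role for wall-membrane contacts is only a possibility. Still, the apparently sensitive line would probably leave me with no first spike to time.

I will take the walled strain and switch it rapidly into deionized water with 50 µM CaCl₂, as halving the buffer strength isn't enough. At five frames per second, I will mark onset where the ratio first exceeds baseline by 3% for two consecutive frames. A 10% cutoff would miss most spikes. Half or more of the cells should respond, starting around 16 seconds after the switch.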